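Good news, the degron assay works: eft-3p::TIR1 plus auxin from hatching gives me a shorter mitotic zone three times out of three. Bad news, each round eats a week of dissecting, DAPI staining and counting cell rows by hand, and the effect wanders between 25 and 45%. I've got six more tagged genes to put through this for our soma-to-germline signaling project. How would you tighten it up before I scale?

Before scaling, check that your protein survives in germ cells. Prolonged auxin with eft-3p::TIR1 can deplete germline protein too, which would mimic a signal from the soma. This doesn't happen in every setup, so measure distal germline GFP for each germline-expressed target at your dose and timing. Subtract background from untagged worms and compare with tagged worms lacking TIR1, since untreated siblings may already be partly depleted. Run germline-only sun-1p::TIR1 alongside. If the signal drops or is too faint to judge, move to sheath (lim-7p) or intestinal (ges-1p) drivers and check those too. You want a shorter zone with germline protein preserved.

For the variability, I'd fix staging, since auxin from hatching can slow development and mitotic zone length changes with age. Pick mid-L4s by vulval shape, put them on 1 mM auxin or vehicle, and fix after 24 hours at 20°C. Pilot 24 and 48 hours with your current gene. If the effect needs larval depletion, keep that exposure but still time fixation from mid-L4.

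To save labor, replace dissection with ethanol fixation and DAPI staining of whole worms, then take z-stacks of the gonad arm nearest the objective. Measure from the distal tip to the first row with several crescent nuclei in Fiji, blinded. Validate that distance against row counts on one batch, since changes in nuclear size can distort it.

Score 15 to 20 worms per condition in three runs, treating runs as the replicates. Use one plate batch per run, and include TIR1-only worms on auxin and your current gene as a positive control. Some of that 25 to 45% spread is ordinary sampling noise, so save dissections and EdU for the hits.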